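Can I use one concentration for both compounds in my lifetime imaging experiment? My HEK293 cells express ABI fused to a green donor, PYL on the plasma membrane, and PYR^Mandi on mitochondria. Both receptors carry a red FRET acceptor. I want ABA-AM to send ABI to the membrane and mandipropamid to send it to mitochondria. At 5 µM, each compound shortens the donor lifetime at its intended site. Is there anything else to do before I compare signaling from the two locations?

**Best answer:** Look at the mitochondria after ABA-AM. PYR^Mandi was engineered from an ABA receptor, and although it is described as ABA-insensitive, 5 µM ABA-AM can make it bind ABI weakly, even with PYL competing. Your membrane condition may therefore include mitochondrial signaling, which checking only the intended site would miss. Mandipropamid does not detectably activate PYL, so ABA-AM is the dose to change.

1. Measure lifetimes at both sites with vehicle, 5 µM ABA-AM and 5 µM mandipropamid, using cells with comparable expression.
2. Titrate ABA-AM downward, including 200 nM. This matters most. Near that dose, expect off-target binding below about 10%, with PYL still recruiting ABI within roughly ten minutes.
3. Separate weak binding from none. Calculate FRET efficiency as E = 1 − τDA/τD, where τDA and τD are donor lifetimes with and without acceptor, and look for a reproducible rise over vehicle. If the sites overlap in your images, leave PYL expressed but remove its acceptor.
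4. Measure unlinked fluorophores and a tandem fusion that day, and calculate (E − E_unlinked)/(E_tandem − E_unlinked). Treat this as a relative score, because FRET also depends on geometry.
5. Choose a dose with tolerable mitochondrial binding and enough membrane binding. Equal concentrations need not recruit equally, and ABA-AM may give only about half as much binding as mandipropamid.
6. Confirm your choice by measuring ABI colocalization with each receptor before and after treatment.

To switch sites within one cell, apply 200 nM ABA-AM, release ABI with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid.

These concentrations rest on limited evidence from COS-7 cells, so let your own titration decide the final dose.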